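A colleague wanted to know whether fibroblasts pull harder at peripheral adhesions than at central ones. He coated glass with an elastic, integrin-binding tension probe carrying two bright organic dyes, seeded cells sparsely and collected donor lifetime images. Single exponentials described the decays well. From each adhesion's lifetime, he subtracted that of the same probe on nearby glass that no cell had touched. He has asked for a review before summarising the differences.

Keep the subtraction and finish the analysis as planned. Calculate Δτ = τ(adhesion) − τ(untouched glass), average the peripheral and central values within each cell, and compare them across independent preparations. A larger Δτ indicates less FRET and greater average load on the probes.

Baselines become doubtful when a truncated protein stands in for the unloaded sensor. Such a protein normally has the shorter lifetime, but deleting an anchor might alter its conformation or attachments, and there is limited evidence of a reversed order at mouse embryonic nuclear envelopes. That design needs a comparison of means, checks of localisation and regional stability, a donor-only reference and force perturbations.

Here, the reference is the identical, intact probe on glass where no cell is pulling. Nothing was deleted, so truncation cannot have shifted the baseline.

The fitting can also stay as it is. Tissue often contributes a fast autofluorescent component that must be estimated across the field and excluded from the reported lifetime. These decays give no reason to add one. He can report the differences as relative tension.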